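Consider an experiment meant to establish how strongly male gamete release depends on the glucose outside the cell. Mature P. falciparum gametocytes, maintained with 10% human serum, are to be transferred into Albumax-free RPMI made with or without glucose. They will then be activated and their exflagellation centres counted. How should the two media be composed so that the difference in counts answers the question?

The serum is itself a glucose solution, typically about 5 mM. After thorough washing into medium with a serum fraction f, the cells therefore see:

total glucose ≈ added glucose + f × 5,000 µM.

For strain NF54, exflagellation is half-maximal at about 100 µM and saturates at about 300 µM. Setting f = 0.1 gives an estimated 500 µM before anything is added, so both arms exflagellate fully. The first requirement is thus that f × 5,000 µM lie far below 100 µM.

Arithmetic alone suggests f = 0. Yet NF54 in Albumax-free medium then performs inconsistently between experiments, even with abundant glucose. The leading explanation is a need for some other serum constituent, with physical protection by trace protein a lesser possibility. The second requirement is that enough serum remain for a dependable positive control.

For NF54, f = 0.001 satisfies both. The background is roughly 5 µM, and the response is complete with added glucose and absent without it. The procedure follows from this.

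1. Make all wash and activation media from Albumax-free, glucose-free RPMI with 0.1% human serum, or 10 µL in 10 mL.
2. Give one arm 2 g/L glucose (11.1 mM) and the other none.
3. Carry along a reference from the same culture with glucose and 10% serum.
4. Give the cells three warm washes in their assigned medium, then activate them in it at room temperature with 100 µM xanthurenic acid.
5. Score centres after 20 minutes, disregarding rounding, which also occurs in glucose-deprived males.

Extending this to lengthy incubation or mosquito infection requires first checking viability or fertility against the usual medium.

With a different strain, species or serum pool, or with Albumax added, let the controls decide. If the glucose arm reaches the reference and the other arm has no centres, stay at 0.1%. If either test fails, vary serum from 10% to zero, with and without glucose, across at least three independent cultures, and select a fraction that passes both.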